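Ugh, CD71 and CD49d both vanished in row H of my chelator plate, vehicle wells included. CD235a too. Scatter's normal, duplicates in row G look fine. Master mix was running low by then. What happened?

Row H almost certainly got little or no antibody because the master mix ran out. Three markers disappearing together, including in vehicle wells, isn't a chelator effect, and normal scatter with good duplicates in row G says the cells are fine. When a reservoir runs low, tips easily draw air without your noticing.

To confirm it, overlay row H on your unstained control and row G. If H sits on the unstained cells, or just above them, it missed the stain. The other possibility worth a minute is a laser or fluidics problem late in the run, since H was probably acquired last. Plot fluorescence against time, and look at the viability dye if you added it separately, although that only vouches for its own laser. If you still have the plate, rerun one G well and one H well. A bright G and blank H points to staining, while a recovered H points to the instrument.

If there are unfixed cells left from today, spin them down, restain with fresh mix for 20 to 30 minutes on ice, wash and rerun alongside row G. Fixed cells may also stain, but fixation can alter epitopes, so I wouldn't compare their intensities directly. Otherwise, exclude the whole row as a technical failure and use G, noting that those conditions have only one well. Don't rescue faint wells by moving gates, because CD71 intensity responds to chelation and understaining would distort that readout. Repeat any conditions your conclusion depends on.

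Next time, make 15 to 20% extra mix, plus the reservoir's dead volume. For 96 wells at 50 µL, about 6 mL is comfortable. Check the liquid level in the tips on each row, and put duplicates in separate parts of the plate so that a shortage can't take out both.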